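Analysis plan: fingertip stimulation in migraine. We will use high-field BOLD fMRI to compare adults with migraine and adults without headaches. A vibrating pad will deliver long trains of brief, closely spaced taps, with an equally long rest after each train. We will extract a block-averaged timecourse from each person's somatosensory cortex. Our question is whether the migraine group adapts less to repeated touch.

We will measure the onset peak, late plateau and post-block dip separately against the pre-block baseline. In a linear model, each tap's BOLD undershoot lowers later responses, so shallower undershoots lift the plateau without any adaptation. Decline alone could therefore mislead us here.

We will compare all three measures using confidence intervals. If the dips differ, we will first try repeating the plateau comparison in subgroups with matching dips. We will conclude that adaptation probably differs only if onsets are comparable and the plateau gap holds with comparable or matched dips.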